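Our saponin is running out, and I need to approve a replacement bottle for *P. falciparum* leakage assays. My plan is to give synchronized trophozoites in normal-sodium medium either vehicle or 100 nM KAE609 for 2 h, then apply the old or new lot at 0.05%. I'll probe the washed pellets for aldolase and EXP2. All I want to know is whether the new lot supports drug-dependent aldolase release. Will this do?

Aldolase can leave at 100 nM KAE609 while another cytosolic enzyme partly stays, which is why locating a retained protein calls for a 1 µM sample. You are measuring aldolase release itself and assigning no residue to an organelle, so your design is sufficient.

Run equal cell equivalents from both lots on one blot, with the old bottle as your positive control. Approve the new bottle if aldolase stays with vehicle and disappears with drug while EXP2 remains in both pellets.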